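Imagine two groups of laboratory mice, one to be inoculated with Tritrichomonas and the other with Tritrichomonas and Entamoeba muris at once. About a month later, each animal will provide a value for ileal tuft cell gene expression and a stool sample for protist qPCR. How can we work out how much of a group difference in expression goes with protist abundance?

Ordinarily one would adjust for stool copies, but those can match when cecal burdens differ.

In C57BL/6J mice, tuft transcripts track cecal Tritrichomonas, so write:

Expression = a + b × cecal burden + c × group + d × sex + error.

Within either sex, the average group difference is then b × (burden difference) + c. Co-infection lowers cecal copies but not fecal ones. Substituting stool therefore erases the first term and pushes the whole difference into c.

Run qPCR on each mouse's cecal contents, plot expression against it, and estimate c from that fit.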